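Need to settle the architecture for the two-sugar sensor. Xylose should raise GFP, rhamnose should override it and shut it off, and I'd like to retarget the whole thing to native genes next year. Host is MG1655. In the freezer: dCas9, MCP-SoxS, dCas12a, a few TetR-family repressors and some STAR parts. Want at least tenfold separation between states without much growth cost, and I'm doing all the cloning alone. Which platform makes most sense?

I'd use dCas9 with MCP-SoxS. One protein handles both activation and repression, and retargeting mostly means changing spacers.

1. Express dCas9 and MCP-SoxS at modest constitutive levels from a p15A plasmid, since excess dCas9 slows growth.
2. Put GFP behind a weak promoter such as J23117, with a published activation site about 80 bases upstream of the transcription start.
3. Drive the MS2 scaffold guide from a xylose promoter, keeping extra bases off its 5′ end.
4. Drive the repressing guide from PrhaBAD, targeting the nontemplate strand early in GFP, so it blocks transcription even during activation. Give it the same MS2 scaffold, which still represses downstream. A plain guide seems to outcompete the activator for dCas9, so even leak can suppress activation.

Build activation first, then add the override. Tenfold is realistic, though leaky repressing guide can erode it, so clone two or three strengths using Golden Gate. Test all four states in glycerol medium with 0.2% of each sugar, avoiding glucose. Guide competition varies between setups, so check that inducing a nontargeting repressing guide leaves activation unchanged, and lower its expression if not. Watch the combined state, because xylose can dampen rhamnose induction. Allow several doublings for existing GFP to dilute.

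A TetR repressor on a xylose promoter is quicker if you drop the native gene plan, and STARs are light on the cell, but both require editing native loci. dCas12a is better suited to repressing many genes at once.

Check next year's targets for suitably placed PAMs now, since many native promoters activate poorly and may need replacing.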